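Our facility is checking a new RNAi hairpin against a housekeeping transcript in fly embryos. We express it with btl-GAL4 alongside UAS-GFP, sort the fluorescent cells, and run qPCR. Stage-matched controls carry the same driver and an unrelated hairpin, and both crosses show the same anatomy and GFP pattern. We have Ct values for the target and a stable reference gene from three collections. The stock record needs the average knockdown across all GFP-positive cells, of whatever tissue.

Use the standard ΔΔCt calculation on the cells you have sorted.

To see why, write the measured abundance as the sum of p × x over tissues, where p is a tissue's share of sorted RNA and x is the transcript's abundance there. This sum represents trachea only when trachea's p approaches one. A direct btl reporter fails that condition because it also marks amnioserosa, lateral ectoderm, endoderm and midline, and removing the midline term leaves the others. Whether btl-GAL4 sorts as broadly is unverified, so a tracheal claim would require whole-embryo imaging and marker qPCR.

Your record, however, asks about all fluorescent cells. The sum is exactly the quantity you want.

With near-perfect amplification, starting abundance is proportional to 2^(−Ct). After confirming primer efficiencies, calculate ΔCt = Ct(target) − Ct(reference) for each sample. Subtract the control ΔCt from the hairpin ΔCt within each collection, and average these differences to obtain ΔΔCt. The fraction remaining is 2^(−ΔΔCt), so knockdown is 1 − 2^(−ΔΔCt). Report it, with its uncertainty, for GFP-positive cells.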